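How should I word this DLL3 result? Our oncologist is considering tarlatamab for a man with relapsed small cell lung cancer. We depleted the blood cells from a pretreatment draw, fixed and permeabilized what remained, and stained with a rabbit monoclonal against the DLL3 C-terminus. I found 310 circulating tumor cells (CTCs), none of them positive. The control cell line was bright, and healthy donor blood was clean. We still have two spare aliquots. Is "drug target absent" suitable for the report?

"Drug target absent" could steer a potential responder away from treatment. Your antibody recognizes the cytoplasmic tail, while tarlatamab binds outside the cell. Altered splicing can apparently remove the tail epitope and spare the drug's site. Your bright cell line says nothing about this man's splicing, and scoring more cells would repeat the same blind spot.

For now, write: "DLL3 cytoplasmic epitope not detected. The extracellular domain was not assessed, so tarlatamab binding is undetermined."

Stain one spare aliquot with a validated extracellular antibody, ideally matched to the drug's site and without permeabilization. Extract RNA from the other, then amplify and sequence the tail-encoding region alongside your positive line. Total transcript counts cannot separate isoforms.

Surface staining with altered tail splicing supports a false negative. Two negative stains with little transcript support low expression in these cells.

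Low scores are unfavorable on average, the evidence for this mechanism is thin, and the follow-up is not clinically validated. Even so, he should not be excluded on the tail stain alone.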